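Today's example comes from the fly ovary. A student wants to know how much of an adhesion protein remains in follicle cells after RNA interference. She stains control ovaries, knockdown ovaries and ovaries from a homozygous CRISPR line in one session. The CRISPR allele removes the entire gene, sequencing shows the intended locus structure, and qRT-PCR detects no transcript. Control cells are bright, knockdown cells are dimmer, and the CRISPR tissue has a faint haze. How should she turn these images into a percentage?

Most of you would start by subtracting the haze in the CRISPR tissue from everything else, and here you would be right.

Remember when that move causes trouble. If an edit merely destroys the start codon or shifts the frame just after it, the message can survive. Ribosomes may then make a shortened protein, probably by starting at a later in-frame ATG, even with many out-of-frame ATGs in the way. The yield can approach a tenth of normal while discovery mass spectrometry finds nothing. That figure rests on a single protein, so it is only a guide. With such an allele, you would regard faint staining as possibly real until you had compared it with an independent null lacking the transcript.

Now look at what she has. Her whole gene is gone, the locus has been checked, and there is no message to translate. She already has that null, so she can proceed.

First, she images all three groups with identical settings, chosen so that the brightest control cells do not saturate. Second, she outlines the same region of the follicle cells in egg chambers of matching stage. Third, she averages the intensities within each fly and then within each group. Call the control mean W, the knockdown mean K and the deletion mean N. Fourth, she calculates (K − N)/(W − N) and multiplies by one hundred. Notice that N comes off both the top and the bottom, because both samples contain background. Finally, she repeats the staining with independent crosses and reports the spread.

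The haze is ordinary background, such as autofluorescence and nonspecific antibody binding. She has no reason to search for alternative start sites or build another allele. She subtracts it and reports her knockdown.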